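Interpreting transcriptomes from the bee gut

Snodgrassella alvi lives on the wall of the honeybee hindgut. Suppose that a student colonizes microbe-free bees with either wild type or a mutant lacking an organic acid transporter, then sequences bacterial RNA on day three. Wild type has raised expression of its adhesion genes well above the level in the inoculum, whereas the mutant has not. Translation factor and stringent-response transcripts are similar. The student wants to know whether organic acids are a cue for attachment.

First establish whether the mutant can still induce anything. Quiescent cells miss every new program, and their housekeeping profile can look ordinary because sequencing reports relative abundance, however little is being made.

Equip both strains with a fluorescent reporter driven by an unrelated inducer, and confirm induction in culture. Dose some bees soon after colonization, to prove that the system works in the gut, and others on day three. Use the shortest pulse that separates wild type clearly from vehicle, and include vehicle groups at both times.

Identify all bacteria with a second label. In each replicate, the responding fraction is the number brighter than the vehicle threshold divided by the total. Plate samples too, because dead bacteria are also dark.

Viable mutants that respond early but fall silent on day three are quiescent, provided that wild type still responds. A preserved response justifies studying attachment cues or local gut conditions. Since this pattern is known from one species in cultured macrophages, treat it as a possibility in bees, and meanwhile report only reduced adhesion gene expression.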